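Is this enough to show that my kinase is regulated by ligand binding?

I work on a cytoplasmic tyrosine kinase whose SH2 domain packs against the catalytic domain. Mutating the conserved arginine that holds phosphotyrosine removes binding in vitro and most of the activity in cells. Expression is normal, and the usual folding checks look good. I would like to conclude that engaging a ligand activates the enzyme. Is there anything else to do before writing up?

Writing that now could credit ligand binding with an effect caused by a damaged interdomain contact. The arginine mutation can alter the kinase-activating surface of a folded, unoccupied SH2 domain. Circular dichroism, melts and gel filtration cannot rule this out. Steps 2 to 4 below matter most.

1. Identify the interface residues in a structure or model of the active enzyme, since autoinhibition may use another surface.

2. Purify wild-type and mutant SH2 domains labelled with ¹⁵N. Run ¹H-¹⁵N HSQC experiments in the absence of ligand, keeping pH, salt, temperature and protein concentration the same. Use ¹³C/¹⁵N samples to assign the backbone if necessary.

3. Work out Δδ = √[ΔδH² + (0.14 × ΔδN)²] for every residue, using the proton and nitrogen shift differences in ppm. Estimate background from the many peaks that hardly move. Flag anything about two standard deviations above it, along with peaks that drop out.

4. Locate the flagged residues on the structure. A cluster confined to the pocket supports a clean binding defect. Spread into the interface makes the mutant potentially confounded. If that happens, screen other substitutions likewise, or ask whether ligand stimulates purified wild-type enzyme.

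5. Probe the interface itself with a bulky residue at a tight contact or a charge reversal. Verify unchanged ligand affinity, then assay activity. Begin on the SH2 side, because kinase-side mutations can harm catalysis directly. Adjacent charges may have to be reversed together.

6. For a salt bridge, reverse the partner's charge as well. Rescue argues strongly that the contact matters and that the first mutant was not merely misfolded.

If your pocket mutation does affect the interface, write that activity requires an intact pocket, which appears coupled to that surface. Avoid claiming a weakened contact in the full protein from shifts alone, because nearby charge changes also move peaks. This concern rests on one substitution in one kinase, and it matters less where the domains work independently.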